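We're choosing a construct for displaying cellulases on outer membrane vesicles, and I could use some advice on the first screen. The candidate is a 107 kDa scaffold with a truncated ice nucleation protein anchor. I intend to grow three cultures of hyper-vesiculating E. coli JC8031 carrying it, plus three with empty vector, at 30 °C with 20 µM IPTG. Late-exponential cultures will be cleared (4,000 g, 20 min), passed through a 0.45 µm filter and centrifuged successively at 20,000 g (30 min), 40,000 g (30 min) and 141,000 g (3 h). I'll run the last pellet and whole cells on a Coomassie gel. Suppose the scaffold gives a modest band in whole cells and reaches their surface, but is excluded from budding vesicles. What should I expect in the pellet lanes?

A scaffold excluded from budding vesicles could reach the final pellet only by another route. The main candidate is outer membrane debris, which deserves consideration because JC8031 has a compromised envelope and small fragments can sediment with vesicles.

The amount required is substantial, however. The scaffold gives only a modest band in whole cells, so a convincing Coomassie band would require debris to make up an appreciable share of the pellet. Mild induction at 30 °C and late-exponential harvesting should limit lysis, and no step deliberately breaks cells. Filtration and the 20,000 g and 40,000 g spins remove remaining cells and larger fragments, while this strain's abundant vesicles dilute what escapes. A trace might register on an immunoblot, but is unlikely to stand out with Coomassie.

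The scaffold and empty-vector pellet lanes should therefore look essentially alike, with strong porin and OmpA bands around 35 to 40 kDa, weaker native bands, and no convincing additional band near 107 kDa. Total vesicle yield may differ somewhat. The modest extra band should appear only in whole cells carrying the construct, so the screen would correctly indicate that this candidate is expressed but does not load usefully into vesicles.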